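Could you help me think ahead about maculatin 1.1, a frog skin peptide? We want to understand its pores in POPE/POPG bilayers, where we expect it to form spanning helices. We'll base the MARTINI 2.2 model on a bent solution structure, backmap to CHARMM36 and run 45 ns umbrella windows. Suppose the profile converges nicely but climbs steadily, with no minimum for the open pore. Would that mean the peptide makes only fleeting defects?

It would show that this preparation gives no metastable pore, which is a narrower claim. With melittin, the coarse-grained secondary structure assignment sets starting structures that outlast 50 ns atomistic windows. In cholesterol-free POPC, a kinked assignment costs about 25 kJ/mol more than a continuous helix, and only the helix yields a metastable pore, although both profiles look converged. Results vary between labs, and for your peptide and lipids this is a risk to test.

If experiments support spanning helices, make a continuous helix your default, using 60° proper dihedrals and 400 kJ/mol force constants throughout the backbone, termini included. Its value could be too low, so don't treat it as the answer key. Evidence of bending inside pores would justify keeping the hinge, but a solution structure doesn't supply that.

Prepare both versions identically, in three independent replicas each. Backmap, simulate for 50 ns, and compare how many peptides line the pores and in what shapes. Then calculate both profiles. If they agree within replica error, interpret the helical one. If only one has a minimum, report both and describe metastability as dependent on preparation.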